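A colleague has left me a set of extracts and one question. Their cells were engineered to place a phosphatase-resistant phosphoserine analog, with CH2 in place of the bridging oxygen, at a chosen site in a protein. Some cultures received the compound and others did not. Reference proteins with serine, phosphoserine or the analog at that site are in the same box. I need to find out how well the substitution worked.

Above all, I must keep the Phos-tag run brief, ending it when the analog reference is well clear and still sharp. It is fine if serine and phosphoserine haven't parted, because running until they do can wash out the band I care about. Reasoning from pKa would have me searching between them, whereas the analog may lie much nearer the wells. That expectation rests on sparse evidence, so I'll check all three references. After blotting the complete resolving gel, I'll report the high band unique to supplemented cultures as a share of high plus low.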